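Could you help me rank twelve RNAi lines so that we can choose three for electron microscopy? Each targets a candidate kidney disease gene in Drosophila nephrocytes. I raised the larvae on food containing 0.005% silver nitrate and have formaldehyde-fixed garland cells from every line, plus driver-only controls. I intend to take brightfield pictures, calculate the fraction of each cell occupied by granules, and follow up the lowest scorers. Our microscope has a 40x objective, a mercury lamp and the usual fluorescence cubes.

Brown the granules with ultraviolet light before collecting the pictures for your ranking. Silver inclusions can be merely yellowish, so your threshold may miss them and send a healthy line for electron microscopy. Brief UV exposure darkens them permanently.

Warm up the mercury lamp and locate each cluster in brightfield. With the 40x in place, illuminate it through the DAPI cube for a timed 10 seconds. Close the shutter, take a brightfield focus series and merge it. Treat every cluster identically, even apparently empty ones, without overlapping exposures or changing the attenuation or field diaphragm. Choose one camera setting and one threshold on controls that have already had UV.

Ten seconds has worked with a 100 W lamp but is not a proven optimum. First photograph a spare control at cumulative exposures of 0, 5, 10, 20 and 40 seconds, and adopt the time at which darkening stops. Exposed cells from silver-free larvae should lack brown granules.

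Then rank by granule area, remembering that darkness is not established as proportional to silver content.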